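A microbiologist growing bacteria in dark wood hydrolysate would expect a flask of sterile medium to account for its colour. However, the cells can bleach their medium, hiding some of the turbidity that signals growth. The recommended correction is to read each culture's own supernatant at each sampling.

The general difficulty is that a background peculiar to each sample cannot be removed with a blank common to all.

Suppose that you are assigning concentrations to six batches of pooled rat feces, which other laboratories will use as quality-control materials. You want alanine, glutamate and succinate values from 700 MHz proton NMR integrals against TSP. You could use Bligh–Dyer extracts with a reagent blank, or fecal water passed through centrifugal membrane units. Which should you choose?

Either route measures total signal across an interval, so any overlapping material is booked as analyte. The reagent blank is your sterile flask, and each batch's residue is its colour. Whereas bleaching hides growth, this residue adds area, so an accurate laboratory could fail against your inflated values. Ordinary centrifugation, which separates cells from coloured medium, will not separate this background from metabolites.

Choose the membranes. Bligh–Dyer fecal extracts can hold broad, variable background at 1–5 ppm even when every peak looks sharp.

1. Rinse 3 kDa filters ten times to clear glycerol.
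2. Ultrafilter fecal water from every batch at 14,000 × g for 30 minutes at 4 °C.
3. Overlay equally scaled spectra. The baselines at 1–5 ppm should coincide.
4. Integrate, then verify assigned values by standard addition, since flat baselines do not prove accuracy and fouled filters may retain metabolites.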